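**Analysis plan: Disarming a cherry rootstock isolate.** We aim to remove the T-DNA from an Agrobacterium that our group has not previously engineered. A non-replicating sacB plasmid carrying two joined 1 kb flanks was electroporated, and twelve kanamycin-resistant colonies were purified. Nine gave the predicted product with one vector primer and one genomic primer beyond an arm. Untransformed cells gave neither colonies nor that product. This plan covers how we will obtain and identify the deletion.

The junction products in nine colonies show that the first crossover has occurred, and the negative controls argue against native resistance or mispriming. A replicating donor with separate cassette and backbone colors is useful when a strain yields no true integrants, leaving counterselection nothing to resolve. This isolate integrates the plasmid readily, so we will continue with conventional unmarked exchange, which also leaves no scar.

We will grow several verified integrants separately overnight without antibiotics, plate dilutions on 10% sucrose, and patch survivors with and without kanamycin. Those that remain resistant will be excluded because they still carry the vector.

Sensitive colonies will be genotyped with primers beyond both flanks and with a pair inside the T-DNA. A deletion call requires the short spanning product and no internal product. The second crossover can also restore the original sequence, so some wild-type colonies are expected.

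Genome sequencing will establish whether the remaining Ti plasmid is intact. We will then check for loss of gall formation alongside the parent and assess DNA transfer in a separate reporter assay.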